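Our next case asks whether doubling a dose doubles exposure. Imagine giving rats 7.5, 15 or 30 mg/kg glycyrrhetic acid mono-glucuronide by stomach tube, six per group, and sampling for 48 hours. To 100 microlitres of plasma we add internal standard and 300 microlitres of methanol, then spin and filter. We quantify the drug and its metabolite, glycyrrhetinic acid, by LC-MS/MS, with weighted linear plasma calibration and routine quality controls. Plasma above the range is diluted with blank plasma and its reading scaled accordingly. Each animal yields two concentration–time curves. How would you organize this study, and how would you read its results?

We assign rats to doses at random and bleed all on one schedule: before dosing, frequently over the first hours, and often enough thereafter to follow the later metabolite peak. We mix dose groups within each analytical run. Detector saturation could flatten the highest peaks and imitate saturable absorption, but we dilute those samples into the calibrated range with the same matrix, so their readings stand.

For each animal and compound, we obtain the peak concentration, its time, the terminal half-life and the trapezoidal area under the curve (AUC). We then compare AUC divided by dose across groups and regress log AUC on log dose, treating each rat as one observation. A slope clearly above one suggests saturable elimination, while one clearly below suggests limited absorption or, for the metabolite alone, limited formation.

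If AUCs run about 1:2:4, with slopes tightly estimated near one and similar half-lives, we conclude that doubling the dose doubles exposure between 7.5 and 30 mg/kg.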